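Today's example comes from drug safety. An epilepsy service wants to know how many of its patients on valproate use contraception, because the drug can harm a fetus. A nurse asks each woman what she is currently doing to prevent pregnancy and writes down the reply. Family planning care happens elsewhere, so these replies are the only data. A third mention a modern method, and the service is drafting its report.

A survey specialist would notice that each woman had to come up with the answer herself. Someone whose implant was fitted two years ago may not feel she is currently doing anything. That explanation is untested, but naming methods can uncover considerable modern use, sometimes doubling reports of implants and injectables.

So have the nurse ask about the past month, record the volunteered reply, and then describe and ask about every remaining method. Every patient gets these questions, whatever she first said.

Define modern and traditional beforehand. Calculate the shares using modern methods only, traditional methods only, and both, before and after prompting. The modern gain is the change in modern-only use plus the change in combined use. If you classify women by their most effective method, expect it to exceed the traditional gain. If you count every method, combined users also add to the traditional gain, and either may lead. Report both.

The evidence is mixed and may not transfer to epilepsy clinics. Pilot the questions, and check new reports against insertion and injection dates.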